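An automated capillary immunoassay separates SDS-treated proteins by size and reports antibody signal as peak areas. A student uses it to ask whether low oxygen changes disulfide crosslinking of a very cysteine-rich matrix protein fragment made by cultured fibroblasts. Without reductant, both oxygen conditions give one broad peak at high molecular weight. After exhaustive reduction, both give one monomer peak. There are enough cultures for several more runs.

**1. Splitting both samples across the same range of reductant doses is the decisive next step. Why?**

A capillary sorts by size just as a gel does, and a subunit stays in the large peak whether one bridge holds it or six. Exhaustive reduction removes the bridges in either case. At intermediate doses, subunits with few bridges should escape sooner, allowing the traces to diverge. The two existing comparisons are therefore uninformative about an oxygen effect.

**2. How should the student prepare and measure the samples?**

Lyse without reductant, adding N-ethylmaleimide to stop new disulfides from forming. Prepare SDS aliquots spanning zero to well above the usual reducing dose, because a routine dose may leave such a protein partly assembled. An untried starting series is 0, 1, 4, 10 and 30% final β-mercaptoethanol. Check the instrument's chemical tolerance, and use a slab gel if the necessary dose exceeds it.

Hold protein concentration, heating and waiting time constant. Run both oxygen conditions together at every dose, with size standards and a negative control, spending scarce capillaries on middle doses first. Confirm that large oligomers enter the capillary, for instance against a blot transferred with its wells. From the peak areas, calculate oligomer/(monomer + dimer + oligomer). Adopt the dose at which the normal-oxygen sample has clear monomer and oligomer peaks, then apply it to independent cultures.

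**3. What would make a difference believable, and what would it mean?**

Support for the approach is thin, so internal checks matter. Area should shift steadily into the monomer peak with increasing dose, and the same condition should retain more oligomer throughout the informative range. The strongest dose gives total expression only if the large peak collapses. A reproducible gap shows altered resistance to reductant, which suggests altered crosslinking without measuring assembly in live fibroblasts. If thiol blocking alone yields measurable peaks of both forms, the titration is unnecessary.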